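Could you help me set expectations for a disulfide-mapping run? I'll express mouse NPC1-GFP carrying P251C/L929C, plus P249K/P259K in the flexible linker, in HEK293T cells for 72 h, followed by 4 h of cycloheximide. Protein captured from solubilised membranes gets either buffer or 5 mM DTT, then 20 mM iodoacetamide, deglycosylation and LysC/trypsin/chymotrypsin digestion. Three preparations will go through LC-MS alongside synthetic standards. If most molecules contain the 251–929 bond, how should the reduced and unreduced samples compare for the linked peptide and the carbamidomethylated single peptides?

The linked peptide should be clear in the unreduced sample and largely or completely lost after DTT. The carbamidomethylated single peptides containing C251 and C929 should do the opposite, being low without reduction and rising strongly with it, in all three preparations.

Cysteines in a disulfide cannot react with iodoacetamide, so they stay joined through digestion. DTT frees them, and 20 mM iodoacetamide exceeds the 10 mM thiol contributed by 5 mM DTT, leaving enough to cap them. The standards will confirm each species by retention time and fragmentation.

The added lysines could make this protein unrepresentative if they altered its folding or the cysteines' positions. However, they replace prolines in a flexible linker, where lysine is usually well tolerated, and they provide cleavage sites for a manageable C251 peptide. Both samples also come from the same protein, so with most molecules bonded, the substitutions cannot change how the two compare.

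To estimate occupancy, compare each capped peptide with itself across treatments, normalised to other NPC1 peptides, since linked and single species ionise differently. The unreduced-to-reduced ratio approximates the fraction with a free cysteine. For example, a ratio of 0.1, meaning a tenfold rise with DTT, would indicate that roughly 90% was disulfide-bonded.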